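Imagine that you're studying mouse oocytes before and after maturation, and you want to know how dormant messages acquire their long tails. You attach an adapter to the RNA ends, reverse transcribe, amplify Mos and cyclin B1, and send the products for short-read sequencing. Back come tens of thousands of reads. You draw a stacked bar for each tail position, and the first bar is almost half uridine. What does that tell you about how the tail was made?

All the reads in a library share that library's biases. Sequencing deeper makes your bar more precise, but it can be precisely wrong. With ligation amplicons, uridine can match adenosine at the first position while another method hardly sees it. We don't know why, and the evidence covers few transcripts, so I can't hand you a correction factor. Sometimes uridine really does precede poly(A). You have to find out in your oocytes.

Begin with what you selected. Does your reverse transcription primer finish with several thymidines? Then it prefers tails ending in adenosine, and you can't fairly count all-uridine or uridine-ended tails. Next, merge your reads, use the genome to establish where the UTR ends, and take everything from there to the adapter. For each position, put uridines in the numerator and tails that get that far in the denominator.

Now comes the part I most want you to remember. Go back to the bench, because no script can clear these reads of bias. Measure the same messages, at the same stages, without adapter-anchored, gene-specific PCR. Ribodepleted RNA-seq will do, and a few dozen reads across the junction will tell half from a few percent. You could add direct RNA sequencing, remembering that it stumbles on homopolymers and may invent scattered uridines. What about Sanger clones? They check your sequencing and processing, but they've been through the same ligation and PCR.

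Lay out the counts for each gene and method, and ask three questions. Are non-A bases there? How many? Where? Interpret only the answers that match. If junction uridine survives, look within single reads for uridine followed by adenosine before discussing order. If it doesn't, or you haven't checked, say that amplicons showed it, say that it may be technical, and offer no mechanism.

Finally, judge length separately. Sequencing tends to shortchange it, so process both stages together and confirm the trend on a gel.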